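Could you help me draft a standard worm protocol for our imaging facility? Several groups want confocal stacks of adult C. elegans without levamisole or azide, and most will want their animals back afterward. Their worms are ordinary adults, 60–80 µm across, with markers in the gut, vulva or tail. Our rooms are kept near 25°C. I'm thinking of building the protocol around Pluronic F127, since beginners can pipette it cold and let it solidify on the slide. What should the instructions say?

Make the default mount F127 with the worms flattened to 30 µm. Explain why at the top, because users will assume that a solid gel means a stationary animal. Adults crawl in set 30% F127, shifting their mid-body roughly 100 µm every five seconds, which blurs detail and misaligns slices. Cautious users who choose 40 µm spacers will still get about 25 µm. At 30 µm, the mid-body and tail move just 1–2 µm in that time.

I would give them these instructions.

1. Prepare 30% w/v F127 containing 30 µm polystyrene beads, and hold it at 4°C. Both ingredients matter, since the same gap in buffer lets the head and tail move over 100 µm. Never swap in 15 µm beads, which burst adults.
2. Pick worms into 10 µL of buffer on a slide.
3. Dispense cold suspension around the drop and onto a coverslip.
4. Within two minutes, press the coverslip down evenly until it rests on a single bead layer. Beads do nothing to flatten worms unless you press.
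5. Leave the slide to gel at room temperature.
6. Image promptly. Ten minutes is well tolerated, while animals recovered after an hour thrash about a fifth more slowly.
7. Raise the coverslip and dissolve the gel in buffer to release them.

Users will ask whether this is guaranteed. Tell them to expect a nearly still body, but also a nose that swings tens of microns and internal structures that shift by a few. Tell them too that laboratories report different outcomes, even over whether gel suffices by itself. Each project should therefore begin with a brief time-lapse, with and without compression, comparing target movement during one acquisition against the smallest feature required.

Order the 30 µm beads and build that check into every user's first booking.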